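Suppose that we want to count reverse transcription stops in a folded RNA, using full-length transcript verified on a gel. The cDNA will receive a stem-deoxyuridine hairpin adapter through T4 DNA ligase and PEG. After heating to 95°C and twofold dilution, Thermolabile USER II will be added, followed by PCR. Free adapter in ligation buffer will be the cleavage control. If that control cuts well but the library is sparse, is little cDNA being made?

Degraded RNA is the usual worry, but the gel excludes a degraded starting stock. More telling is that control and sample reach the enzyme with different histories. Whatever travels with a sample can depress a reaction while a cleaner reference escapes. In competitive vaccine assays, the preservative thimerosal lowers the signal, possibly by harming the detection reagents, so a preservative-free standard misleads.

Here only the cDNA arrives in a spent ligation. Hairpins left closed amplify poorly, so plentiful cDNA would look scarce, and the conclusion does not follow.

For reasons unknown, USER II cleaves roughly 10% of ligated product in this mixture, even though it cleaves about 97% of free adapter in ligation buffer. Cleanup costs about 9% and raises cleavage to about 86%. Keep the deoxyuridine in the stem, which cuts better than the loop. Column-purify the ligation, elute in 16 µL water, and add 2 µL each of 10× CutSmart and USER II (1 U/µL). Incubate for 15 minutes at 37°C and purify again before PCR.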